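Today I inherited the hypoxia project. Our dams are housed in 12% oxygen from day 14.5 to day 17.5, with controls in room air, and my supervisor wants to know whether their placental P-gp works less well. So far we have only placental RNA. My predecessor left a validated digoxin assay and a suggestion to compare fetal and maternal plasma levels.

That assay is tempting, but I could lose half the pump activity and barely notice. Digoxin's small cross-section and weak membrane permeability seem to steer it through the gap junctions between the two syncytial sheets, past the membrane holding P-gp.

I need something big and greasy, so I will use a steady paclitaxel infusion. Hypoxia might change plasma proteins too. I will measure binding by equilibrium dialysis for mothers and fetuses under both conditions, then divide free fetal by free maternal concentration. Since the shortcut is only inferred, I want knockouts as my positive control.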